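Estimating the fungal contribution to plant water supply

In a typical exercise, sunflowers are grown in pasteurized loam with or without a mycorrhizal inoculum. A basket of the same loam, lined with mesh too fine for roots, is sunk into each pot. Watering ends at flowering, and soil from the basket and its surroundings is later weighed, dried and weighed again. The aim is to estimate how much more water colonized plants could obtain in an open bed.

Begin by measuring how the mesh affects flow when no fungus is present. Loam probably shrinks from the lining as it dries, isolating water in control baskets. A simple treatment difference may therefore reward hyphae for overcoming an obstacle that open beds lack.

Fill replicate 5 cm cores at the pots' bulk density, dividing half with mesh at mid-height. Saturate them and set tensiometers 1.25 cm above and below that level. As the tops dry, log heads and weigh twice a day. Conductivity is K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head in centimeters, and Δz is 2.5 cm. Lower conductivity with mesh indicates a barrier.

Next, use the retention curve to translate moisture outside each basket into an upper head. Translate the associated lower heads into predicted basket moistures, marking extrapolations. Allowing for replicate variation, distance and drying rate, controls should match the divided cores. Colonized baskets that match the undivided cores need no explanation beyond bridging, and only drier ones suggest more.

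This reasoning rests on few soils and one fungus. Sand may show no barrier, so calibrate each soil separately.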